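Dear student,

How do you decide when an experiment is over? Prion-infected brain slices from ordinary mice take months to lose neurons. Harvest them on a schedule adapted from faster slices that overproduce prion protein, and you find no damage, although it is coming.

Toads choosing between clean and pesticide-treated ground can likewise seem indifferent for an hour, yet clearly avoid the pesticide over a day. Watching more toads for that hour won't help. In each case the observer leaves before the response develops, and records its absence. Now to your project.

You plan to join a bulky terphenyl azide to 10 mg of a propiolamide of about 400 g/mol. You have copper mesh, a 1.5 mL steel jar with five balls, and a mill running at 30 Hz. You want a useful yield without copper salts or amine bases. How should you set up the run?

Your partners are likely to react slowly, and any stopping time taken from easy cases makes slowness look like inability. Your azide is the ordinary slice or the unhurried toad. Stop at three hours and you might abandon mesh that would have served well.

What neither comparison could tell you is that metallic copper can benefit from a reductant. Sodium ascorbate may keep active Cu(I) available, though that is unproven. On limited evidence, a short run without it can give several times less product than a long run with it.

First check your azide's heat and impact stability, and remove residual sodium azide. Then load the alkyne with 1.5 equivalents of azide, 5 mg of ascorbate, 80 mg of acid-rinsed mesh and 0.23 µL of dichloromethane per milligram of solids, mesh included. Book eight hours, and follow conversion by NMR at three, six and eight.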